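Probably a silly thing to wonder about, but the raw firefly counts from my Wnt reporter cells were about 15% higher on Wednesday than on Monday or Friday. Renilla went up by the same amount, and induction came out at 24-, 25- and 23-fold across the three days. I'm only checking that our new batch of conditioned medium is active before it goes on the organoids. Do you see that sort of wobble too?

That sort of wobble is entirely normal, and your medium is active. A 15% shift in raw counts between days is small for a luciferase assay, and firefly and Renilla rising together points to something shared, such as cell number, lysis or reagent temperature. Correcting for that is what the Renilla is there for, and inductions of 24-, 25- and 23-fold are about as consistent as this assay gets.

Go ahead and put it on the organoids at your usual proportion. Note the fold induction and the dilution you tested, so you have a benchmark for the next batch.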